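A protein that is produced but never delivered can seem inactive, or seem to live where it was held up. Chloroplasts offer an example. When isolated leaf cells are kept dark, a protein destined for the organelle's internal membranes can enter but remain in the fluid, and be classed as soluble. The missing requirement is probably a proton gradient created by light.

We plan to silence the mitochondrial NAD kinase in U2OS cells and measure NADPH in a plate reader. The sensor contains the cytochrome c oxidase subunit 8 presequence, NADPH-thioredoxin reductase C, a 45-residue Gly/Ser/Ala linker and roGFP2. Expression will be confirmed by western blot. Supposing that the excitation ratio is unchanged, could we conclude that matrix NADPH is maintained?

The blot and presequence vouch for manufacture and address, just what the stranded leaf protein also has. Neither they nor a whole-well reading show entry into the matrix. This construct remains in the cytosol, so a steady ratio could conceal a large matrix loss, and the conclusion would be unsupported.

The two cases share an outcome, with no known common mechanism, and the correction here is to the linker. At 45 residues it blocks mitochondrial accumulation, for unexplained reasons. At 30 it allows accumulation and preserves the NADPH response.

1. Rebuild with a 30-residue Gly/Ser/Ala linker before trying a stronger presequence or another linker composition.
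2. Give the inactive control, with all four active-site cysteines changed to serines, that same linker.
3. Image both lengths against a mitochondrial marker.
4. Run the knockdown with the shorter sensor once its localization and response are confirmed.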